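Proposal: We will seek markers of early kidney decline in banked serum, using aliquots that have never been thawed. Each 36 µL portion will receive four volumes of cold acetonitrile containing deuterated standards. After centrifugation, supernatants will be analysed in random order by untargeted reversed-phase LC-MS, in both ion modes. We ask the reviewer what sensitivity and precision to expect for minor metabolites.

Review: Repeated freezing and thawing is the usual objection to banked material, but these aliquots have been spared it. My concern is that one fraction is analysed and taken to represent the whole. If some constituents preferentially enter the rejected fraction, totals fall and the profile tilts toward the rest. Soil scientists meet this when they rinse separation salts from minerals and wash out some of the carbon they meant to measure.

Here the rejected fraction is the protein pellet, which probably retains hydrophobic metabolites bound to carriers. I would expect needlessly low and variable intensities, and useful markers could be dismissed as noise. The standards may look excellent regardless, since they arrive with the solvent and never equilibrate with the proteins.

I recommend bringing the serum to 1% formic acid before precipitation. Add 4 µL of 10% aqueous acid to each portion, vortex for 30 seconds, keep briefly on ice, and add 160 µL of cold acetonitrile. The mechanism is unproven, but expect stronger signals in both modes and better precision mainly in positive mode. Lower doses underperform, and acidifying the supernatant brings no recovery. First extract five replicates of one pool each way, and adopt pretreatment throughout if intensity rises, more features vary by under 30%, and priority analytes are preserved.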